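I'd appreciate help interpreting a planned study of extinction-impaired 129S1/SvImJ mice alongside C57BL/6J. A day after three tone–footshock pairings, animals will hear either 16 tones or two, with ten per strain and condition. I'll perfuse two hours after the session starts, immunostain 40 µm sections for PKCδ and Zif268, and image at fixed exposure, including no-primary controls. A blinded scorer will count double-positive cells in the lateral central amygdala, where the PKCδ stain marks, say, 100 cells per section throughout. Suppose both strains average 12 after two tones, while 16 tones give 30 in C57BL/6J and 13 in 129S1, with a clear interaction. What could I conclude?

The natural reading is that extended tone exposure recruits PKCδ neurons in C57BL/6J but largely fails to in 129S1. The Zif268-positive share rises from 12% to 30% in one strain and only from 12% to 13% in the other, and the interaction tests that contrast directly.

This would be undermined if 129S1 mice simply had fewer PKCδ cells to count, or if their Zif268 stained poorly. However, the denominator is 100 throughout, and the matching two-tone counts argue against a general detection deficit. Fixed exposure and blind scoring further limit measurement bias. Both strains also get the same tones and the same time to perfusion, and two hours suits Zif268 protein, so extra sound exposure alone is not a difference between them.

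The straightforward reading holds. You could conclude that extinction training increases Zif268 expression among lateral central amygdala PKCδ neurons in C57BL/6J, and that this recruitment is strongly blunted in 129S1. It is a cellular correlate of their impaired extinction, whose causal role would be a question for a manipulation experiment.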